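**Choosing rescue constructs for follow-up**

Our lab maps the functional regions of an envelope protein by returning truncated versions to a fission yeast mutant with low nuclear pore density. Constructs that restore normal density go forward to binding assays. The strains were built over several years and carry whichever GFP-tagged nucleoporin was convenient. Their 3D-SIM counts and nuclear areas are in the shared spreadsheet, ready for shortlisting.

1. Put one nucleoporin-fluorophore fusion into every strain before ranking constructs. Markers differ reproducibly in count, even at equal brightness within a subcomplex, so mixing them can mimic or conceal rescue.
2. Establish that marker's wild-type baseline in independent replicates beside the previous markers. Offsets are poorly characterized and must be measured locally.
3. Include stage-matched wild-type and empty-vector cells in each session, because counts vary between experiments.
4. Divide densities by that session's wild-type mean. Shortlist constructs whose ratios repeatedly move from the empty-vector value toward one, since this shows rescue against the proper baseline.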